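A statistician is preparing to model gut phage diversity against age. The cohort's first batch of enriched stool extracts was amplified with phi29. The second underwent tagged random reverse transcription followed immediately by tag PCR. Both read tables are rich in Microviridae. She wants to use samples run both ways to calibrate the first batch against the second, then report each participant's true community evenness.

Observed Microviridae read odds equal their true odds, T, multiplied by a workflow's preference. Phi29 gives aT and the second workflow gives bT. Paired samples reveal only a/b, so calibration recovers T only if b equals one.

That is unsafe to assume. Reverse transcriptase copies single-stranded DNA, and residual primer plausibly completes the tagging without separate second-strand synthesis, so b may rival a.

Support is limited and varies between labs. Before calculating evenness, estimate b using single- and double-stranded spike-ins, dividing their read ratio by their input mass ratio.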